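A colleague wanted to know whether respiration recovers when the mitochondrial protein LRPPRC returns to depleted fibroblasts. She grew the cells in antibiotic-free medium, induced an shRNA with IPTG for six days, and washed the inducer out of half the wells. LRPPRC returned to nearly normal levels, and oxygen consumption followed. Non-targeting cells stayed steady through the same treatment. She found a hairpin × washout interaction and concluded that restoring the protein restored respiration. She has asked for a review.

The usual approach is to withdraw the inducer and compare recovery against controls, and its flaw appears when that inducer is doxycycline. Doxycycline inhibits mitochondrial translation and may hurt deficient cells more than healthy ones, so drug relief and protein rescue predict the same interaction. In that setting, one restores near-normal protein from an shRNA-resistant transgene while the drug continues, keeping withdrawal for comparison. Evidence for this selective harm is limited and mixed across labs, so doxycycline users should check it by dosing a model depleted another way.

These fibroblasts were induced with IPTG, which is not known to inhibit mitochondrial translation, and their medium contained no antibiotics. Washout therefore removed no such stressor, and her design suits the question.

She should keep the interaction analysis, treat independent cultures as the replicates, and normalize oxygen consumption to cell number. Her figure should show the protein and respiration time courses beside those for continued induction and the non-targeting hairpin. Her conclusion is reasonable, and she can write it up.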